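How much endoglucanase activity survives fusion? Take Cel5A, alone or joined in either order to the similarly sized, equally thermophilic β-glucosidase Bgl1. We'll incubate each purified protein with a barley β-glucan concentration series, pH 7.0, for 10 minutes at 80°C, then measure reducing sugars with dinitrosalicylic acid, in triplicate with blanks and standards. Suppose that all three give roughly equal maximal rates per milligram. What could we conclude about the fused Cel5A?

Let's first put the proteins on the same footing. A milligram of fusion contains about half as many Cel5A domains as a milligram of free Cel5A. Equal rates per milligram therefore mean roughly twice the reducing sugar per Cel5A domain.

Does that sugar represent the same thing in each tube? With Cel5A alone, each cut makes one reducing end. In the fusions, Bgl1 is also active at 80°C and can release glucose from the resulting oligosaccharides, which the reagent counts too. Blanks and standards won't cancel this. We would need only one Bgl1 cleavage per Cel5A cut to double the signal, and a three- or four-unit product offers two or three. Long early products and mixed linkages may limit that contribution, but it could readily be large enough.

So we can conclude that the fusions release reducing sugar about twice as fast per mole, and that their Cel5A is very probably active. We can't say what fraction survives, since an impaired domain with help from Bgl1 could look like an intact or improved one. We should compare each fusion with an equimolar Cel5A plus Bgl1 mixture and Bgl1 alone, or, most directly, assay fusions with catalytically inactive Bgl1, expressing rates per mole.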